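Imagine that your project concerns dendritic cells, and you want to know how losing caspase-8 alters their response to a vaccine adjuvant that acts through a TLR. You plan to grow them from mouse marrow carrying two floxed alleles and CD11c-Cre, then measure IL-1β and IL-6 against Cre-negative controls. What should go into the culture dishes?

The usual move is to block RIPK1 or RIPK3 everywhere to prevent necroptosis, and its flaw is that those kinases also shape cytokine output. In caspase-8-deficient mouse macrophages, blocking them suppresses ATP-independent IL-1β secretion and some TNF and IL-6 responses. You can protect the cells and lose part of your answer.

Those macrophages do not always need protection, either. Flox/flox marrow with a myeloid Cre can produce them in 100 ng/mL M-CSF without rescue, although labs disagree in their results. You have another cell type and another driver, so treat masking as a risk and unaided survival as something to test.

Keep your dendritic cell growth factor, since M-CSF would give you macrophages. Grow both genotypes with no inhibitor, alongside dishes containing 30 µM necrostatin-1. At harvest, count live cells and check deletion by PCR and immunoblot. Measure LDH before and after the adjuvant.

If yield is poor or death is heavy, try a rescued background with matched controls. If the untreated cells are numerous, deleted and largely healthy, make them your main experiment.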